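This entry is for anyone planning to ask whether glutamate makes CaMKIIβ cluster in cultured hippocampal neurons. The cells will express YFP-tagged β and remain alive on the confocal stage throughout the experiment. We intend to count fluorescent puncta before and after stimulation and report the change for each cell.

Purified β at 0.5 µM can look unresponsive in a pelleting assay at 16,000 × g, and needs 100,000 × g. Nothing is sedimented here, so centrifugal force cannot affect the count and ordinary confocal imaging is appropriate.

1. Collect a baseline stack, because some puncta may precede stimulation.
2. Apply glutamate and image again with identical settings, so that the stacks are comparable.
3. Image vehicle-treated cells on the same schedule to account for handling.
4. Count with one fixed threshold for consistency, and report each cell's change from baseline.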